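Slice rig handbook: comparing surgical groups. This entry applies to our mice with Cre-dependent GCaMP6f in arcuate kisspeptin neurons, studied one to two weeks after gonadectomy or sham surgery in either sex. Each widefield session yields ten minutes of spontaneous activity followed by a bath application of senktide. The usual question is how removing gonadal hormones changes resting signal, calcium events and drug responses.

A rushed comparison could understate responses after gonadectomy. That tissue can be severalfold brighter at rest, so settings chosen on shams may flatten its peaks.

1. Test senktide in both groups before collecting data. This matters most, because neither similar expression nor quiet baselines ensure that peaks fit the camera's range.
2. Photograph every slice at one shared, nonsaturating setting. Resting comparisons need background-subtracted, event-free values acquired alike.
3. If recordings need different settings, vary only illumination until baseline histograms agree. Begin with the 90th percentile below about 30% of full scale to leave headroom. Shams may need almost full power to clear the noise.
4. Measure and log delivered power, since matching conceals the brightness difference. Estimate it from (fluorescence − camera offset)/(power × exposure).
5. Report (F − F0)/F0 with thresholds scaled to each cell's noise. Remember that greater resting fluorescence, F0, makes equal rises look smaller.
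6. Inspect peaks, baselines and bleaching, because clipping or unequal fading can distort comparisons.

The supporting evidence is narrow, so let your own pilot determine how far to dim.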